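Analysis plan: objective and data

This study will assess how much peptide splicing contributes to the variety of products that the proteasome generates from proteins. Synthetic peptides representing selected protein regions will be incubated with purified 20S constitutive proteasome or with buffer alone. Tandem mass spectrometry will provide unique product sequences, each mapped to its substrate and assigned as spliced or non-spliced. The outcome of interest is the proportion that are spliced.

Buffer-only products will be subtracted. Because digested impurities escape this control and resemble spliced peptides, products sharing junctions with faulty precursors in undigested substrate will also be excluded. Key identifications will require confirmation with an independent synthesis.

Pooling would overestimate protein splicing, since roughly half of end-retaining products score as spliced, against an eighth of internal products. After a uniform eight-residue minimum, products containing either outermost substrate residue, in either splice partner, will be classed as terminal and the remainder as internal. Each substrate's spliced proportion will be reported separately for both classes.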